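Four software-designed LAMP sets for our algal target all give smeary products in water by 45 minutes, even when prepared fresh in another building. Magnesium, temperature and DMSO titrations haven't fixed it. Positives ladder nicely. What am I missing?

My best bet is that the primers are amplifying each other, helped by the polymerase. Carryover would normally give the same ladder as your positives, so smears that follow you to another building point away from it. Four failed sets isn't unusual, and many usable ones make background eventually.

What you may be missing is timing, which an endpoint gel hides. Run all four sets in real time with about 1 µM SYTO 9, using eight blanks each and a dilution series. If your weakest useful positive appears at 20 minutes and the earliest blank at 40, stop at 30 and you may already have an assay. Add a melt curve to help distinguish the products. Without a real-time machine, stop tubes at 20, 30 and 40 minutes.

If the times overlap, run blanks with no primers, with FIP and BIP alone, and with each primer omitted in turn. The long inner primers are the usual culprits. Check the offender for 3' complementarity and hairpins, then shift it a few bases. You can also halve the loop primers and drop FIP and BIP from 1.6 to about 1 µM, checking that sensitivity survives.

Try shortening FIP and BIP too. Software usually makes their F1c and B1c segments 20 to 22 bases, and shorter ones often run cleaner at 65°C, perhaps because they interact less. In your best set, trim both from their 5' ends to about 17, 15, 14 and 12 bases (segment Tm roughly 57, 52, 47 and 40°C), leaving everything else alone. The best length varies, so run all four pairs with positives and blanks for 90 minutes and keep the fastest clean one, if any.

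Since every set misbehaves, the shared enzyme and setup come next. Bst has some activity at room temperature, so use a warm-start version, assemble on ice and load a preheated block. Try half the enzyme, 0.8 M betaine or another supplier's mix. A smear without any primers points to the enzyme or reagents.

Failing that, screen another six to ten sets, ideally including another locus, and choose on the gap between weak positives and blanks. A sequence-specific readout such as QUASR can also hide the background, though it won't restore sensitivity lost to it.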